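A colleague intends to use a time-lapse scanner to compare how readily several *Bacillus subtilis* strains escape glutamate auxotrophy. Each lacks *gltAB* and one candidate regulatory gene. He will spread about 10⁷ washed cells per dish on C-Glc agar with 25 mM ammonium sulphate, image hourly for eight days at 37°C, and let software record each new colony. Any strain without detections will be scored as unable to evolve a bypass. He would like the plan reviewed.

The figure that stands out is 25 mM ammonium sulphate. At that concentration and inoculum, even the plain *gltAB* mutant produces no suppressors in eight days, although it can acquire a bypass by derepressing aspartase. The scanner could faithfully record blank dishes for every strain, and he would credit each deleted regulator with a role it may not have. Hourly imaging cannot make up for an unproductive selection.

The agar should contain 134 mM ammonium sulphate and 74 mM urea, either as CGXII or as supplemented C-Glc. With the *gltAB* parent, added urea alone brings a few suppressors, the higher ammonium brings considerably more, and the pair brings the most. Yields in his double mutants may differ, so each run should include that parent as a positive control.

The inoculum, temperature and schedule can stay. The parent's first suppressors should be visible by day three, with others following. The recommendation is to approve the screen with the new agar, and to score each strain against the parent on that medium.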